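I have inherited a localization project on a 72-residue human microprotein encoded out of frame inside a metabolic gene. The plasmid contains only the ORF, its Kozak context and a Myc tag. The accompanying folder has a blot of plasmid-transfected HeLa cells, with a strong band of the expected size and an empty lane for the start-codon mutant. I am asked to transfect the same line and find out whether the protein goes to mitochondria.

The amount of protein an internal ORF yields can depend on native sequence far upstream of its Kozak motif. When that sequence is cut away, ribosomes sometimes pass the start, leaving abundant mRNA and no visible product. Had I been given a blank blot, I would rebuild the leader before blaming instability.

What I have, though, is a strong band that depends on the correct start codon, obtained in the cells I will use and by the same delivery route. This is evidently one of the many small ORFs that express well alone, so I will keep the plasmid.

I will transfect cells on coverslips with a few DNA doses, fix them the next day, and stain for Myc and TOM20. The start-codon mutant will define background, and singly stained samples will reveal bleed-through. I will collect confocal sections and assess overlap across independent transfections, favouring dim cells because overexpression can misplace proteins. Finally, I will blot mitochondrial and cytosolic fractions, with markers for each, to see whether they agree with the images.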